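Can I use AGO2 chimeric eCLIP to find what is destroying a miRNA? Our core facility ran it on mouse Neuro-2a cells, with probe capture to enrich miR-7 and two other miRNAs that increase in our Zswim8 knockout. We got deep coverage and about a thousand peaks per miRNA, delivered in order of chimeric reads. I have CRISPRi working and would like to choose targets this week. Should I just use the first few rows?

I would reorder the table first. Like CLASH, chimeric eCLIP ligates a miRNA to its bound RNA, so peak height mixes expression, occupancy and ligation efficiency. Capture adds depth, but most reads still come from ordinary targets. Degradation generally depends on extensive pairing to the miRNA's 3′ end, and a small peak can have that.

Keep the modest peaks, add about 10 nucleotides upstream of each, and predict the duplexes. Retain a site if it lies in a UTR or noncoding RNA, matches the seed perfectly, has no more than seven mismatches in a row after the seed, and pairs with at least six adjacent bases among the miRNA's terminal 13. The seed match and the 3′-pairing segment must each score positive in vertebrate phyloP.

Now give RNAhybrid the target and only the 3′ region of the miRNA, so that seed strength cannot mask weak 3′ pairing. Take the three most negative energies per miRNA into CRISPRi, and verify hits by site deletion.

Reports from other groups are mixed, so use your miR-7 data as a control. Cyrano should come out near the top.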